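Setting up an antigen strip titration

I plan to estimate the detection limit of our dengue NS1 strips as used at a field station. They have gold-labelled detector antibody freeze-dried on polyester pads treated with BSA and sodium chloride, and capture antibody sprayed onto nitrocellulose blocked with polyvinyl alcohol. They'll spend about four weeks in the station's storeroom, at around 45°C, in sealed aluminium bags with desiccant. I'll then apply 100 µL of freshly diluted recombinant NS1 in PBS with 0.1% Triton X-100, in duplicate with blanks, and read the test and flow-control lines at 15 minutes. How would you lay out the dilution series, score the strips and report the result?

Run twelve twofold dilutions from 1,000 ng/mL to about 0.5 ng/mL, with two strips per concentration and at least two buffer blanks. Prepare 500 µL of the top concentration and transfer 250 µL into 250 µL of buffer at each step, using fresh tips. Let the bags reach room temperature before opening them.

Code and shuffle the samples, and ideally have two people score each strip independently at 15 minutes. Any visible test line with a control line is positive, a control line alone is negative, and a missing control line is invalid and needs repeating. Record invalid strips, grade intensity and take photographs. Blanks must be negative.

Report the lowest concentration at which both duplicates, and all higher concentrations, are positive. Give it in ng/mL and ng per strip, with the counts at each level, the NS1 source and serotype, the buffer, the strip lot and the storage conditions. Extend the series if it misses the endpoint.

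The wide range should bracket an unknown limit, while duplicates locate it to roughly one dilution step. A formal 95% limit would need about twenty replicates at concentrations near that endpoint.

Four weeks at 45°C could weaken the antibodies, even with desiccant, but that would not bias your answer. You want the performance of strips as the station keeps them, so any loss during storage properly belongs in the limit you report.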